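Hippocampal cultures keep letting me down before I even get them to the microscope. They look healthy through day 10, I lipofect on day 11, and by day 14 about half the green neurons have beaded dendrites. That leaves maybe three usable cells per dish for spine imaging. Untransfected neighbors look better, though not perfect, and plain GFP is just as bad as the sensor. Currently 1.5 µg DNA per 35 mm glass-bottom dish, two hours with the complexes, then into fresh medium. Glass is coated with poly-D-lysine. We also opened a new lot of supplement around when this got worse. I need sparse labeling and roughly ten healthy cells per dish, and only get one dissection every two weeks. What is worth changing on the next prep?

My first change would be to return the neurons to their own conditioned medium. A full change into fresh medium at day 11 can be excitotoxic, which would explain the imperfect neighbors. Lipofection load probably accounts for the extra damage in green cells, and the GFP result argues against the sensor.

Save the medium beforehand and keep it warm and equilibrated. Use about 0.5 µg DNA with 1 µl reagent, if it's Lipofectamine 2000, for 30 to 45 minutes. Rinse gently and put the saved medium back. Transfecting on day 7 or 8 is often better tolerated, and a synapsin promoter helps if only the brightest cells bead.

The supplement is the next suspect, since lots do vary. Split this prep between the current lot and the old one, or one that works for a neighboring lab. Within each, run untouched, current protocol, gentle day 11 and gentle day 8 dishes, in duplicate if you can. Count healthy green cells on day 14. Poorer results across one lot implicate the supplement, while rescue in both implicates the transfection procedure. Leave the coating alone, given the healthy first ten days.

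If you still fall short of ten cells, use calcium phosphate, or dilute Cre AAV with a Cre-dependent reporter for sparse, bright labeling. Trying calcium phosphate on two spare dishes now could save you a two-week wait.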